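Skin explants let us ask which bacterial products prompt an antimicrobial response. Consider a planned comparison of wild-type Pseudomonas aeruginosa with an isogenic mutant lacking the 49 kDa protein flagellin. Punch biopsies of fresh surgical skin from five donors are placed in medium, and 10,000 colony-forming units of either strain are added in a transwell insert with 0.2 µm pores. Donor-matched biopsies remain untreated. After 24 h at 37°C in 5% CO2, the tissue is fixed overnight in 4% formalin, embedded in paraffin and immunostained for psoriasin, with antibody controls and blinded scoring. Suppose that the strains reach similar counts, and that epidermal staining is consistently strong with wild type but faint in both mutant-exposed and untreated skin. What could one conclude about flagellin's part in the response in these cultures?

A 0.2 µm membrane retains bacteria while letting their soluble products diffuse to the tissue. Flagellin is shed during growth, and a 49 kDa monomer is only nanometres across, so it passes easily through 200 nm pores within 24 hours. Might the barrier nevertheless distort the comparison by withholding an inducer or preventing contact? Both strains face the same barrier, and the strong wild-type response shows that an effective stimulus gets through. Separation also prevents the mutant's poor swimming from giving it less contact with the skin.

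With similar bacterial counts, donor-matched tissue and blinded scoring, the straightforward reading holds. Flagellin is required for most or all of the detectable psoriasin induction by diffusible P. aeruginosa products in these cultures. Whatever else the mutant releases is insufficient to raise staining appreciably above the untreated level at 24 hours. The simplest explanation is that shed flagellin stimulates keratinocytes, which carry its receptor, TLR5. Adding purified flagellin would be the natural next step to learn whether it is also sufficient on its own.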